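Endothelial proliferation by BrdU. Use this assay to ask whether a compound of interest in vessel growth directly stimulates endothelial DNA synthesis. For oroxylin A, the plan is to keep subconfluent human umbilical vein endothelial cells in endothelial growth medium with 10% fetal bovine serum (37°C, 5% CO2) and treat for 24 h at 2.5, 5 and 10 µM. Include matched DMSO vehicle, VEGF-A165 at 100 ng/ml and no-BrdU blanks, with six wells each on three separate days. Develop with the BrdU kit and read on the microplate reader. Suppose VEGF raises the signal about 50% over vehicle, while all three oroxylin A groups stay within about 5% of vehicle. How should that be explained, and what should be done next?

BrdU replaces thymidine in newly made DNA, so the antibody signal, after subtraction of the no-BrdU blank, reflects how much DNA the cells synthesised during labelling. Medium with 10% serum already drives proliferation and could leave little room for further stimulation. Here, however, VEGF adds about 50%, which shows that the cells can respond and that the readout is not saturated. Matched DMSO accounts for the solvent.

The explanation is therefore that oroxylin A at 2.5–10 µM does not appreciably stimulate endothelial DNA synthesis over 24 h under these conditions. Differences within 5%, with no dose trend, are consistent with ordinary assay scatter. Report each dose relative to vehicle with a confidence interval, treating the three days as the independent replicates.

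Record this as a valid negative result and move on to other steps in vessel growth. Test migration and tube formation or sprouting at the same concentrations. If an indirect action is suspected, apply conditioned medium from treated supporting cells, with a compound-only medium control.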